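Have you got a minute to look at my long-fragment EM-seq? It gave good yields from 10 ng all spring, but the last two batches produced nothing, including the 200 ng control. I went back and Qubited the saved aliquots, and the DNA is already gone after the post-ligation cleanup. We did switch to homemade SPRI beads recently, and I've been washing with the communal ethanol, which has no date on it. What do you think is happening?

My best bet is that the homemade beads aren't binding the DNA, with the ethanol a close second. Too little PEG or salt leaves DNA in the supernatant, and a homemade batch can need a different ratio from commercial beads. Old or wrongly diluted ethanol can be weak enough to strip DNA during the washes. Either would lose 200 ng as readily as 10 ng.

You can separate them in about an hour. Take four 200 ng aliquots of spare sheared DNA and clean them with homemade or commercial beads, each washed with either communal or freshly made 80% ethanol. Use your usual ratio and ligation buffer, keep the supernatants, and Qubit the eluates. A working combination should return roughly 70% or more, and the losses will follow whichever reagent is bad.

If it's the beads, remake the buffer with 18 to 20% w/v PEG 8000, 2.5 M NaCl, 10 mM Tris at pH 8, 1 mM EDTA and 0.05% Tween 20. Confirm that the particles are carboxylated, and resuspend them fully before dispensing. Calibrate each batch against commercial beads with a ladder at about 0.4x to 1.2x. If it's the ethanol, make your own 80% on the day from a tightly capped absolute stock.

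Should all four recover poorly, the DNA may be staying on the beads, since long fragments elute slowly, especially after overdrying. Elute while the pellet is still glossy, for 10 to 15 minutes at 37 °C. If all four work, take control DNA through the real end prep and ligation, measuring just before and after cleanup to confirm where it disappears.

For the next batch, use commercial beads and fresh ethanol, and get the control through before committing samples. If you still have binding supernatants from the failed runs, add one volume of good beads, as your ligated DNA may be recoverable.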